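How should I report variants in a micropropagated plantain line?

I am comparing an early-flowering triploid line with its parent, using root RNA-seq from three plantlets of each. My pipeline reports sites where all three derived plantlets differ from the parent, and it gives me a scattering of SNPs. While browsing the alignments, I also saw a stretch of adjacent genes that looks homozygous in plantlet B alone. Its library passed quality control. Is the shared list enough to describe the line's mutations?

No. Your list supplies candidate point markers, but large events need their own analysis. Plantlets from one culture line can carry different deletions or be mixtures of mutant and intact cells. The stretch in B might be rare, or it might occur in most of your line and happen to be missing from the other two samples. Three plantlets cannot tell you which.

Take sites heterozygous in every parental replicate, starting with depth above 10 and more than five reads per allele. Plot allele fractions along the chromosomes for A, B and C individually, and look for consecutive genes with complete or partial loss. Those neighbors provide your corroboration, while comparisons between parental samples show the background. Avoid merging the reads, because equal amounts of a deleted and an intact sample give a fraction near 1/6, which still looks heterozygous.

Next, Sanger sequence a couple of sites per stretch in genomic DNA to rule out allele-specific expression. Score dozens of plantlets and several organs per plant against the parent, and confirm copy loss by digital PCR.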